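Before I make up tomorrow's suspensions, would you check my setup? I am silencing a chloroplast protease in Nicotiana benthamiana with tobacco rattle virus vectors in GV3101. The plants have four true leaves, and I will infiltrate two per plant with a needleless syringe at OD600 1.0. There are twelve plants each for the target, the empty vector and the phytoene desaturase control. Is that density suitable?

Yes, keep OD600 1.0. That density can sharply reduce silencing when germinated seeds lie in Agrobacterium for many hours, which calls for a more dilute suspension. You are briefly infiltrating the leaves of established plants, the very use for which 1.0 is customary. Mix the two vector strains equally, infiltrate as planned, and use the same density in all three groups. Look for bleaching in the new growth of the phytoene desaturase controls after two to three weeks, then measure the protease transcript by RT-qPCR in equivalent leaves of target and empty-vector plants.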